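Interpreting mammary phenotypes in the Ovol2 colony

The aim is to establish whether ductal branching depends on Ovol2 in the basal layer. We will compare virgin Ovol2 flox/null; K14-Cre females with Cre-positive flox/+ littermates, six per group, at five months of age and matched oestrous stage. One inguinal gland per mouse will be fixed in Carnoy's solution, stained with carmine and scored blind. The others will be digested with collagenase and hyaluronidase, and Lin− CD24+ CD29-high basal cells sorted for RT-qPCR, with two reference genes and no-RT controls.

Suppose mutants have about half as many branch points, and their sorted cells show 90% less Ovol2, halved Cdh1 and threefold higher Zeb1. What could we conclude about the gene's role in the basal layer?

We could conclude that normal branching requires Ovol2 in the K14 lineage, but not that the requirement lies in the basal layer.

Although K14 marks basal cells in the adult gland, constitutive K14-Cre is already active in the embryonic progenitors of both basal and luminal cells. Deletion is inherited, so both layers will largely lack Ovol2 throughout development. Halved branching could therefore arise from a basal defect, a luminal defect or an abnormal embryonic rudiment.

The 90% fall in Ovol2 confirms efficient loss in basal cells, but says nothing about whether luminal cells were spared. Higher Zeb1 and lower Cdh1 fit a partial mesenchymal shift, as expected from losing a repressor of Zeb1, without establishing that this shift caused the branching defect.

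Testing sorted luminal cells for the deleted allele would confirm the extent of deletion. To locate the requirement, we should induce deletion with K5-CreER or SMA-CreER before puberty, once the lineages have separated, verify that it is efficient and basal-restricted, and compare branching with tamoxifen-treated controls.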